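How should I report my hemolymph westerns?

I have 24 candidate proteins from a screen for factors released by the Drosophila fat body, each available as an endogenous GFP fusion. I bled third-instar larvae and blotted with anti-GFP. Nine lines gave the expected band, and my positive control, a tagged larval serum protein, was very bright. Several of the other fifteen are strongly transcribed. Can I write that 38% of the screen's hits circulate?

Best answer: Not yet. One bright control hides how often real hemolymph proteins go unseen, which could be half the time or more, though evidence is sparse. Run five or more known circulating proteins with similar endogenous tags, covering your candidates' abundances, sizes and processing. Score them identically and keep every failure in the denominator. With k of n detected, your miss rate is 1 − k/n. Compare your nine with 24 × k/n, the yield expected if all circulate. A similar number is compatible with a good screen. The fifteen stay inconclusive, since strong transcription need not predict detection.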